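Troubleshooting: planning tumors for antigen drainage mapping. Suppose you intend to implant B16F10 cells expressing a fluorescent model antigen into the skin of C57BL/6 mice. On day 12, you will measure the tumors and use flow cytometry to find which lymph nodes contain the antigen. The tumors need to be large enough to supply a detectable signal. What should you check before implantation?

Most people check only cell number and viability, which lets a darkened culture through. In at least one B16F10 stock, cells that pellet black form smaller intradermal tumors at day 12 than gray to white cells. Your reporter line may differ, but smaller tumors could supply less antigen, so keep it sparse as a precaution. Harvest before 80% confluence, about 6 × 10^6 cells per 10 cm dish, and rely on confluence alone if even sparse cultures are black. Otherwise, implant pale cells with at least 95% viability, and replace a blackened culture with a fresh thaw.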